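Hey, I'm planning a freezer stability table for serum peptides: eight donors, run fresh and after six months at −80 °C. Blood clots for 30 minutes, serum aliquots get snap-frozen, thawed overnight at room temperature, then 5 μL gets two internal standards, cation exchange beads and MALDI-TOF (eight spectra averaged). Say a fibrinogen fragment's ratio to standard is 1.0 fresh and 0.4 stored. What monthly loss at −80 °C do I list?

Don't list a monthly loss from those numbers, because the 60% drop includes a night at room temperature that the fresh samples never had.

Serum proteases survive freezing and resume work on thawing. Fibrinogen fragments are particularly vulnerable, since exopeptidases trim them over minutes to hours, whereas very little proteolysis happens at −80 °C. The overnight thaw could easily explain the whole drop, and standards added afterwards can't correct for it. Dividing the loss into 10 percentage points a month, or about 14% a month compounded, would blame the freezer for something that probably happened on the bench. Two time points wouldn't tell you which curve applied anyway.

Thaw small aliquots on ice just until liquid, then add standards and beads immediately, with the same timing for every run. Include an aliquot frozen and thawed on day zero as your storage baseline, and measure others at one, three and six months. Fresh versus day zero gives the freeze-thaw effect, and any decline after that belongs in your stability table.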